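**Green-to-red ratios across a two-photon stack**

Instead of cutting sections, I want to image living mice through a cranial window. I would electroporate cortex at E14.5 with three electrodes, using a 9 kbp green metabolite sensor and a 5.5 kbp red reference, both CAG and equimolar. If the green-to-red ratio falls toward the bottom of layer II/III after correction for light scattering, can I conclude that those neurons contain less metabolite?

**Best answer**

No, because that pair produces a depth difference of its own. In mouse layer II/III, the bigger plasmid labels superficial neurons, whereas the smaller labels deeper ones too, even with a shared promoter and equal molarity. Your red-only cells will sit deeper on average and drag the ratio down there. This is a difference in which cells express each construct, so optical correction will not remove it.

Equal plasmid lengths largely prevent the split. Before making animals, bring the reference up to 9 kbp with noncoding backbone DNA and remix at equal molarity.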